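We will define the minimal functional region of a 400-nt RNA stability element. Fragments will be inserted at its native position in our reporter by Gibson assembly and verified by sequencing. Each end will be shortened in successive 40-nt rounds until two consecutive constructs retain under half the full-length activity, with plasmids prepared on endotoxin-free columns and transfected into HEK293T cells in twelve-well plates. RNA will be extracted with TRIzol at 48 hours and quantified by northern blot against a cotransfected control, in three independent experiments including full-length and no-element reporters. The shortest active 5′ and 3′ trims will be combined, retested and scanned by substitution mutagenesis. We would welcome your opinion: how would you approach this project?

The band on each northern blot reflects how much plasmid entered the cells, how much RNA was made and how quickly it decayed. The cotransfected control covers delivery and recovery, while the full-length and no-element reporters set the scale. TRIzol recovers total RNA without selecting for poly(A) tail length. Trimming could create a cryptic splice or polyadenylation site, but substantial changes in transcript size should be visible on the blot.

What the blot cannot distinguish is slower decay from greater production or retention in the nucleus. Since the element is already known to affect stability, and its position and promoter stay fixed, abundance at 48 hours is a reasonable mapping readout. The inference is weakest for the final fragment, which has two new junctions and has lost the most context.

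Retesting that fragment will at least expose lost activity or altered processing. The larger question is how its boundaries are chosen: do two weak constructs prove that required sequence has been removed? Each cut also leaves a remnant, and part of a dispensable structure, deprived of its partner, could pair with the core and disable it. Two neighbouring cuts are not independent tests of this. They lie only 40 nt apart, while a folded domain can span well over 100 nt, so both may leave the same interfering sequence. A deeper cut that removes it could restore activity.

How often this happens is uncertain, but the stopping rule would never reveal it, and replicates would simply repeat the failure. The reported element could be much too long, with mutagenesis spent on dispensable sequence.

Drop the stopping rule and build all nine truncations from each end. Set each boundary from the shortest reproducibly active construct, even when longer ones fail, then combine, retest and scan as proposed. If activity never returns, the original boundary stands.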